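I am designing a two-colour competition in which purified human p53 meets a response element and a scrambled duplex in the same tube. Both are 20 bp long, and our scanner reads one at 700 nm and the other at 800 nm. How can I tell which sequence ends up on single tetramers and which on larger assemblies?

Treat the mixture with about 0.025% fresh glutaraldehyde for 20 minutes at 25°C, then run it unheated on an SDS gel at 4°C, keeping time in SDS constant. Although this fixative reacts poorly with duplexes, DNA remains with the p53 assemblies, so ruling out SDS would discard your size information needlessly.

Scan both channels, then stain for protein to locate each assembly. Scrambled DNA can label the single tetramer and weakly label the double, so fluorescence alone does not establish specificity. Judge that by which duplex wins the competition at each band.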